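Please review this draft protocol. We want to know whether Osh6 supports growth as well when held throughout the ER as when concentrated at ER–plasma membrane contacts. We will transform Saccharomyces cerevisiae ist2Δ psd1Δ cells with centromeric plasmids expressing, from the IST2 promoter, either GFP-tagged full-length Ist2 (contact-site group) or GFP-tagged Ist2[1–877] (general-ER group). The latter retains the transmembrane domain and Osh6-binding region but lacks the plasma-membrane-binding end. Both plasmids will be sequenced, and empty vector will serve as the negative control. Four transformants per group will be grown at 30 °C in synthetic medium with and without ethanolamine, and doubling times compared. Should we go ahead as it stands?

I first need growth to report on Osh6 function. Without Psd1, cells lacking ethanolamine depend heavily on Psd2 to make phosphatidylethanolamine, and as I recall that route needs phosphatidylserine transport by Ist2-bound Osh6. Ethanolamine provides the bypass, and empty vector will show whether there is a defect to rescue. I'm content with that. Sequencing deals with construct errors, and four transformants on centromeric plasmids give reasonable protection against clonal oddities.

Could the truncated protein still reach contacts? Yes, because other tethers maintain cortical ER, and a protein spread throughout the ER will visit it. But my comparison is dispersed versus concentrated, so some presence there is acceptable, provided I don't claim that contacts are dispensable.

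What I do need is for the two groups to hold Osh6 in different places, and the protocol infers that entirely from sequence. Removing the plasma-membrane-binding end should release Ist2 into the general ER, but much of yeast ER is cortical anyway, and I can't tell from the sequence how much enrichment remains or whether the truncation is stable. Nor does retaining the binding region guarantee that Osh6 follows. It is a soluble protein with its own affinity for membranes, and could remain largely cytosolic or cortical. Equal growth might then mean that I never really moved it, while poorer growth might mean that I lost its anchor. Either would look like an answer about location, and neither the empty vector nor ethanolamine would expose the mistake. The GFP is already there, but nobody is scheduled to look at it, and it reports only on Ist2.

I wouldn't go ahead quite as it stands, because the growth comparison risks testing a relocation that never happened. I would first image both GFP constructs alongside a functional red-tagged Osh6, in this background and the assay media, comparing cortical with perinuclear signal. If the constructs are present at similar levels and Osh6 shifts to the general ER with the truncation, I would run the growth experiment as written.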